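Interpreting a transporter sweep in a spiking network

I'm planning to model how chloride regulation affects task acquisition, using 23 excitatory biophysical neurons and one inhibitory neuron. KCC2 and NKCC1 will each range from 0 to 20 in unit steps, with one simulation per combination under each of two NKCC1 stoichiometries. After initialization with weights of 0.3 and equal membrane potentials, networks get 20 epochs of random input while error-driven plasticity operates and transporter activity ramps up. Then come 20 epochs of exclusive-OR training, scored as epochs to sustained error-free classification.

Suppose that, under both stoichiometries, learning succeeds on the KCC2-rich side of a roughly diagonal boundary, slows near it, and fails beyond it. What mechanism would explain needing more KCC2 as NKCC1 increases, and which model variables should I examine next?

Let's draw one neuron with two arrows: NKCC1 carrying chloride in and KCC2 carrying it out. Each flux is roughly transporter strength times driving force, so steady-state chloride depends largely on the ratio of the two strengths. Lines of equal chloride, and hence equal GABA reversal potential, run diagonally across our grid. Changing the stoichiometry alters NKCC1's driving force and chloride per cycle, so it can tilt those lines while preserving the pattern.

Now we add the task. Exclusive-OR requires the output to fire for either input alone but stay quiet for both. With otherwise excitatory connections, that suppression falls to our single inhibitory neuron. As chloride rises, its synapses weaken in effect and may eventually excite, so learning slows and then fails.

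Could the damage instead be done during the random-input epochs, with plasticity driving weights to their limits? That would need to leave weights too distorted to recover within 20 training epochs. It is plausible near the boundary, but would most likely be downstream of the same chloride shift, and resetting the weights before training would reveal its share. Both transporters also move potassium, which could change excitability. That needs shifts of roughly millimolar size outside the cell, so it drops out if we clamp extracellular potassium and is probably secondary if clearance is reasonable.

So the likeliest mechanism is that extra KCC2 offsets NKCC1 loading and keeps inhibition effective. We should map intracellular chloride and the GABA reversal potential relative to rest and spike threshold, remembering that mildly depolarizing GABA can still shunt. Then we examine inhibitory current and output firing on both-input trials, along with weight trajectories. We expect both stoichiometries to collapse onto approximately one curve of learning time against reversal potential, and clamping chloride low from the start should rescue failing networks.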